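An electron microscopist would naturally assume that gold-tagged antibodies which label a cell surface will also label the matrix beside it. Yet dense kidney matrix can stay almost bare, probably because the bulky particles penetrate badly. An untagged bridging antibody, applied before the gold, improves the labeling.

An entomologist may likewise trust an insecticide because it has dissolved completely. On citrus psyllids, which are small sap-feeding insects, a greasy compound can seem harmless until a trace of surfactant is added, probably helping it spread over and cross their wax. In both cases, the amount applied may say little about the amount that arrives.

**Worked case**

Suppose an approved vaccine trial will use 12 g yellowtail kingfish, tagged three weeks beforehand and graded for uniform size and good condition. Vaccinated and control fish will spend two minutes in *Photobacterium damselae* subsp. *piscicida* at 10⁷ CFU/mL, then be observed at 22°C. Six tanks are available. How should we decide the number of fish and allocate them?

Sample size depends on control mortality, which here depends on an applied agent crossing an unbroken layer. Whatever stalls at that layer produces no response. The bacterium corresponds to the gold or insecticide, and skin and mucus are probably its matrix or wax. With few controls dying, a useful vaccine could appear worthless.

Intact kingfish show low, inconsistent mortality after brief baths even at this concentration, so adjusting the dose is unlikely to help. The remedy here is mechanical: a 1–2 mm tail cut, made under anesthesia just before immersion, gives dose-dependent mortality. The evidence is slender, and cutting may conceal protection in the skin.

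Obtain approval for wounding and, three weeks ahead, pilot tenfold steps from 10⁴ to 10⁷ CFU/mL with about 20 cut, unvaccinated fish each. Calculate numbers for the dose giving 60–80% mortality. Because uninjured tankmates are rarely infected, put equal numbers of both tagged groups into every trial tank, with cut, sterile-bath controls alongside them and in one tank on separate water.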